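Dear student,

A hasty reader of the label "95% ethanol, room temperature" would write off a years-old spider as a source of RNA. Yet such specimens can yield thousands of coding sequences, probably because dehydration slows decay and overlapping fragments suffice. What a measurement needs can outlast much else. Now to your plan.

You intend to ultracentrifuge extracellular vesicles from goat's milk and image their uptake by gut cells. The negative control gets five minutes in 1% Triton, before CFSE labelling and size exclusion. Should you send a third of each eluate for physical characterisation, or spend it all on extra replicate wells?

Your control relies on rough handling to erase a signal that leftovers could supply. Triton is your ethanol, and large protein-bearing particles are your readable fragments. Here, though, survival is unwelcome: bright control wells could make you dismiss real uptake.

Choose characterisation. With tumour vesicles, this brief treatment can leave cellular fluorescence near the untreated level despite low dye-only and medium-only controls. For milk that is only a suspicion, but replicates cannot identify what glows. Compare the eluates by particle counting, fluorescence and electron microscopy. Surviving bilayers would call for trying more detergent and time, and fluorescent particles without bilayers for a density gradient. Call the control a blank only once the labelled particles are demonstrably gone.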